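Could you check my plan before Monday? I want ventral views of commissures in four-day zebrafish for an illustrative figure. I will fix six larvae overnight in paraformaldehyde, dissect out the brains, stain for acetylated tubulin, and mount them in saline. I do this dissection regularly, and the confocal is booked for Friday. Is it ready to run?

Most people would worry about tearing such small brains, but you are practised at it. The thing I check in any plan is whether a step must be done separately for every specimen, because its cost multiplies with the sample.

That becomes a problem only when the sample is large. At around five minutes each, a hundred brains consume more than eight hours. For such jobs it pays to fix in 2% trichloroacetic acid, digest briefly with collagenase, and swirl the larvae apart to release their brains together, accepting poorer bright-field detail and the loss of some antigens.

Your six will take about half an hour, so there is hardly any labour to save. Paraformaldehyde and hand dissection are the preferred method for a few specimens. Fix on Monday, dissect and stain as usual, and keep your Friday booking.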